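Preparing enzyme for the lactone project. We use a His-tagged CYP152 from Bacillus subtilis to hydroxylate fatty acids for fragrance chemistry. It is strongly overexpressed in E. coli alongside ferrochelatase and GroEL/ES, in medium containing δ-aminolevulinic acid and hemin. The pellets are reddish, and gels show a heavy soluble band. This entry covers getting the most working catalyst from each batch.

Most people would purify immediately, but despite the supplements, about half the enzyme may lack heme.

1. Clarify the lysate and measure total protein, which sets the dose.
2. Add 0.02 mg hemin per mg protein and **incubate for 16 hours before purification**, so empty enzyme can bind it.
3. Centrifuge, run Ni-NTA and desalt to remove precipitate and excess hemin.

Expect roughly 75% occupancy and half again as much holoenzyme. Evidence across CYP152s is limited, so initially compare heme content and total activity with an untreated aliquot.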